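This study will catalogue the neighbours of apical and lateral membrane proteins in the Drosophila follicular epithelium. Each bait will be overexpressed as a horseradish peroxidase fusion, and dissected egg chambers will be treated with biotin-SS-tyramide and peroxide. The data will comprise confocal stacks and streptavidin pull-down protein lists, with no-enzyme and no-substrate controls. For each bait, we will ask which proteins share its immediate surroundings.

The default substrate concentration will be 10 µM, with a 30-minute incubation followed by one minute in 1 mM hydrogen peroxide. We depart from the customary 500 µM because, over one minute, it marks chiefly the basement membrane in this tissue, micrometres from such baits. Control images remain blank, so they would give no warning that distant matrix might enter our lists.

Each bait will be calibrated before collection:

1. Label at 500, 50 and 10 µM for one minute, and at 500 µM with a quench after 15 seconds.
2. Stain bait and biotin together, and acquire unsaturated stacks through the whole epithelium.
3. Resolve any signal in the controls first.
4. Accept a condition only if most biotin lies at the bait. Faint overlap will count as failure, prompting milder labelling or a search for stray enzyme.

Passing establishes location at confocal resolution, while effects on yield and proteomic specificity remain unsettled. Only accepted conditions will go forward to pull-down, and any change of preparation will trigger recalibration.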